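To learn whether a protein needs a partner to bind chromosomes, biologists destroy the partner and measure binding again. Destroying CBP and p300, however, can increase output from the introduced gene encoding that protein. The excess possibly masks weakened binding. The general hazard is a treatment that also changes how much signal is available.

Exercise.

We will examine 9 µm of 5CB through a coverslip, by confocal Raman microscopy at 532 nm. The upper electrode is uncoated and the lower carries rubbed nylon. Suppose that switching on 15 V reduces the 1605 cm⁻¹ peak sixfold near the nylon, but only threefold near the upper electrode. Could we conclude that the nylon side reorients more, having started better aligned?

Solution. The voltage, like removal of the partner, has two routes to the reading, and one number cannot separate them. Orientation is our counterpart of binding, and collection efficiency of protein supply. Switching changes the refractive index, distorting the focus unequally with depth. Greater light loss at the nylon could explain most of the gap, however plausible the alignment story, so the conclusion doesn't follow.

The biologists have to equalise protein levels, whereas our error is a multiplier that can be measured. Record the polarisation-insensitive 625 cm⁻¹ band in the same spectra, and divide each raw ratio by that band's off/on ratio. If it fell twofold at the nylon and held steady above, both corrected ratios would be three. Accept different reorientation only if a gap remains beyond the noise after this normalisation.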